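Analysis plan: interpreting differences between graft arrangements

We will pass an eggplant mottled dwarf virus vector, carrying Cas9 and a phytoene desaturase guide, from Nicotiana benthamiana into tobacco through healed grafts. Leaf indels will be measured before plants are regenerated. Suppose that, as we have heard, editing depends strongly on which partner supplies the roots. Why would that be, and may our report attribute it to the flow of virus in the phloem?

Tobacco leaves acquire about threefold more editing when tobacco supplies the roots, but the cause is unresolved. More extensive infection of the rootstock is likely, yet leaf age could also produce the gap. Indel counts cannot separate these explanations or demonstrate a role for phloem flow, so we will report the difference without assigning a mechanism.

The practical choice doesn't depend on the cause. We will graft N. benthamiana onto tobacco, inoculate the scion after seven days of healing, and, since regenerants are edited at roughly half the leaf frequency, raise at least twice the shoots that frequency implies.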